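A high dopamine transporter reading seems to promise a healthy brain, but may partly reflect a small head. Scaling such a head to a template over-enlarges the measured structure, so a fixed count of its brightest voxels captures only the intense centre. Any index with an unwanted contributor can misclassify in this way.

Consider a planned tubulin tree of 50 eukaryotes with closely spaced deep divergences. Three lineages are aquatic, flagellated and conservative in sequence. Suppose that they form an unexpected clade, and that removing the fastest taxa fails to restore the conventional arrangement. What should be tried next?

These candidates also share an incidental quality that raises the index, which can be enough to mark them out. Slow change may inflate apparent kinship much as a small head inflates binding. Their true relatives may have been drawn toward other moderately fast lineages, leaving a convincing but spurious clade.

No scaling formula corrects this, so ask whether divergence predicts membership. Rank all sequences, independently of the tree, by unique substitutions at nearly constant columns and by how many of 100 singly added random sequences they attract under parsimony. Remove those attracting at least 5%, and rerank about four times. If the three remain slowest, and especially if the next slowest is their sister, report the clade as unresolved between history and artifact.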